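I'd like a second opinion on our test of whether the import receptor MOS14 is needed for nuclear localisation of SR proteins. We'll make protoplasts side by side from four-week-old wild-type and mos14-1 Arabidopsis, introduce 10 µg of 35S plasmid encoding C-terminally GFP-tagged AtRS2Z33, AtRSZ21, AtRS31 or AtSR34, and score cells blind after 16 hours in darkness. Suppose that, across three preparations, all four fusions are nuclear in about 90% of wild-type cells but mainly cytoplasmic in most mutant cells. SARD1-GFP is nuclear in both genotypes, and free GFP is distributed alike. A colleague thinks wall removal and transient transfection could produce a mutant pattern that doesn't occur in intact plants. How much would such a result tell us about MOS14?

Wall removal stresses cells, and 35S expression loads the import machinery, but both genotypes receive the same treatment, and wild-type cells still put all four fusions in the nucleus. To mislead you, the procedure would have to disrupt localisation only in the mutant. Generally sick cells or leaky nuclei should also mislocalise SARD1-GFP, yet it stays nuclear, and free GFP is unchanged. Any effect would therefore have to be specific to both mos14-1 and the SR cargoes, which is essentially the dependence you are testing. High expression might make the defect look stronger than it is at native levels, but it would still be exposing reduced capacity to localise these proteins.

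A shift from about 90% nuclear to mostly cytoplasmic, scored blind for four proteins across three preparations, is also well beyond ordinary preparation variability. The result would be strong evidence that MOS14 is needed for efficient nuclear localisation of these four SR proteins, as expected of their import receptor, and protoplasts are a suitable system for that conclusion.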